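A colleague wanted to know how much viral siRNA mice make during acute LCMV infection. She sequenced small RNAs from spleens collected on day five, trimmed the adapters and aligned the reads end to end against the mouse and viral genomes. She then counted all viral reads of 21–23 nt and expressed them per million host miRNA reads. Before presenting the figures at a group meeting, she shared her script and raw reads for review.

This count may include many RNAs that Dicer never made. LCMV yields abundant 5′-end fragments that carry a non-templated G and appear largely Dicer-independent. They peak at 20 nt, but their longer forms enter her window. End-to-end alignment conceals them by dropping the read or treating the G as a mismatch.

She should realign 18–32-nt reads locally, accept up to three soft-clipped bases and include those bases in read length. Each multimapper should count once. Next, she should flag reads starting at either end of either segment with the extra G, checking whether her reference already contains it. On reverse-strand records, it appears as a trailing C. All other terminal reads stay, because likely siRNAs concentrate there too.

Her estimate becomes 1,000,000 × unflagged 21–23-nt viral reads ÷ host miRNA reads. The size of the inflation is not established, and the filter may remove some true siRNAs, so she should also report the value with flagged reads included. Without a peak near 22 nt on both strands, she should call them candidate siRNA-sized reads.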